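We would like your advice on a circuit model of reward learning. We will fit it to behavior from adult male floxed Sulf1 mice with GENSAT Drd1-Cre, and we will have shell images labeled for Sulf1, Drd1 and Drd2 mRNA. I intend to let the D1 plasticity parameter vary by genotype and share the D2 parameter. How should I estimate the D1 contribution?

Sharing that parameter assumes D2 cells are unaffected, yet in these mice most shell D2 neurons fall below the Sulf1 mRNA threshold along with most D1 neurons. Your fit could credit D1 cells with a D2 effect. First score both populations blind against Cre-negative and germline-null sections processed alongside them. Do not substitute a double-knockout model, as these mice keep the inhibitory avoidance learning that Drd2-Cre deletion impairs. If both signals fall, let both parameters vary and report a genotype effect without assigning it solely to D1 cells.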